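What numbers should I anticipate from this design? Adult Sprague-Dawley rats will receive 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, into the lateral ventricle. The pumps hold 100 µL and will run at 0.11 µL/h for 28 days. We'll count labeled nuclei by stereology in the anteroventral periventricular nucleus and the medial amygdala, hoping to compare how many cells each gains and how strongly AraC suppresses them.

You needn't fear the pumps running dry, as they will dispense only about 74 µL. More important is that your two sites are unequally far from the supply. If a tracer or inhibitor disappears as it penetrates, differences in exposure can masquerade as differences in biology. Your hypothalamic nucleus sits against ventricular fluid and the amygdala does not, so the amygdala will look quieter and less responsive, whatever its true behavior.

Expect plentiful periventricular labeling, with most of it lost under AraC in adults. In the medial amygdala, expect very little in either group. That prediction rests on qualitative rat observations that neither drug works there from the ventricle, probably because both are cleared on the way.

To compare the regions, remove BrdU from the pumps and inject both groups intraperitoneally every day, using the lowest reliable, well-tolerated dose within 50–200 mg/kg. Amygdala labeling should then appear, although AraC's effect there may remain near zero. Calculate knockdown separately for each region, and describe the amygdala as suppressed only if its own count falls.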